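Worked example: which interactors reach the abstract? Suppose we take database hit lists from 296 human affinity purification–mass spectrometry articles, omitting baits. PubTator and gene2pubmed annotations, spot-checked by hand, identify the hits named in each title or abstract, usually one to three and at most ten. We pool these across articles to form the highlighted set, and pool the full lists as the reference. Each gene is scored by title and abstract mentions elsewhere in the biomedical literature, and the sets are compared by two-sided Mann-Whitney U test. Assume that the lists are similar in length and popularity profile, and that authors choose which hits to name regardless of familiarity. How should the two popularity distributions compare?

The test responds to whether a randomly chosen highlighted entry tends to have more literature mentions than a randomly chosen reference entry. If authors ignore familiarity, each article's named hits are effectively a random sample of its list with respect to that score. The question is whether pooling or annotation could create a shift anyway.

Pooling weights the articles differently, since each contributes only a few highlighted genes but its entire list to the reference. If long lists were rich in obscure proteins, the highlighted set would look more popular without any author preference. That requires list length or the number of named hits to track popularity, and the assumed similarity of the lists removes this route. Repeated genes should be retained once per article in both pools, since collapsing them to unique names would disproportionately reduce the weight of recurrent interactors in the larger reference.

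Annotation could also mimic a preference if familiar gene names were recognized more reliably. A substantial shift would require many obscure named hits to be missed, which the manual spot checks make unlikely. Omitting baits removes the genes chosen in advance, and counting mentions elsewhere prevents an abstract from raising its own genes' scores.

Finally, the highlighted entries also occur in the reference, so the samples are not strictly independent. With only a few named from each full list, this overlap should make the test slightly conservative, and it creates no directional shift.

The two distributions should therefore approximately coincide, with similar medians and a roughly even chance that a highlighted entry outranks a reference entry. Both may sit well above the genome-wide median, because mass spectrometry favours abundant, well-studied proteins. The Mann-Whitney test should usually be nonsignificant, with false positives at roughly the nominal rate or below.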